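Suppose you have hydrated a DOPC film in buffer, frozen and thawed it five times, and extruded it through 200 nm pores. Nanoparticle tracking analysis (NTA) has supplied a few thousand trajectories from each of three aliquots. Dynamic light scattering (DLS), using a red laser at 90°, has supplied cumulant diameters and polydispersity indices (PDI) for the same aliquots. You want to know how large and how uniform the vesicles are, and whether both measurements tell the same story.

Start with Brownian motion. A vesicle of diameter d diffuses with D = kT/(3πηd), where kT is thermal energy and η is viscosity. Its squared steps in the image plane average 4DΔt for frame interval Δt. Ideally, the mean squared displacement z of an n-step track follows a gamma density f(z|d,n) with that mean and shape n. Short tracks are therefore noisy, and sizing them individually broadens the distribution.

To account for this noise, maximise the likelihood over bin fractions pᵢ. Start with equal fractions and, for J tracks, repeat

pᵢ ← (1/J) Σⱼ [pᵢf(zⱼ|dᵢ,nⱼ) / Σₗpₗf(zⱼ|dₗ,nⱼ)].

Stop when chi-squared between the observed and predicted histograms of z changes by less than 1%. The fractions sum to one and are weighted by number.

DLS weights by scattered light, which suggests one more step. A thin shell's mass scales as d², so its intensity scales as

w = d⁴[sin(qd/2)/(qd/2)]² ∝ d²sin²(qd/2),

where q is the scattering vector. For red light at 90°, however, w peaks around 225 nm and reaches zero around 350 nm. Multiplying by it suppresses both tails, and cannot restore particles that were never tracked. This probably explains why converted relative variances typically land about 40% below PDI while the means agree no better. A polydisperse sample can thus appear uniform.

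Take the moments from the unconverted fractions instead:

m = Σpᵢdᵢ and RV = Σpᵢ(dᵢ − m)²/m².

Compare m with the cumulant diameter. Expect it to be similar or up to 20% smaller, and up to 40% smaller as PDI nears 0.3. RV usually falls within 0.05 of PDI, on either side. For much larger gaps, run monodisperse beads and look for aggregates. Report all replicates with their weightings, and judge uniformity from RV and PDI together.

This last pairing is empirical, rests on limited evidence, and does not establish the true width.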